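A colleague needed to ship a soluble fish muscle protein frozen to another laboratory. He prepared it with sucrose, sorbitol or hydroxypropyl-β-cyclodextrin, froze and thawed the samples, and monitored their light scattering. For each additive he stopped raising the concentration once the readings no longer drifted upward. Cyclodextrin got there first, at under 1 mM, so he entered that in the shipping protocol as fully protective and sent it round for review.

The protocol claims a recovery that has not been measured. By the time a thawed tube reaches the instrument, most of its protein may already be in large clumps. These swamp the signal, and if cyclodextrin just keeps them from enlarging, the drift disappears although nothing has been saved. His stopping rule may also have excluded every dose that works.

He should first extend all three series, from well below 1 mM into the tens or hundreds of millimolar, and set aside some protein unfrozen. If he adds polysorbate 80, its range is only about 0.2–0.8 mM.

The essential addition is to spin each thawed sample and compare the protein absorbance left in solution, A, with that of the unfrozen material, A₀. The protocol should specify a condition where the sedimented fraction, 1 − A/A₀, is zero. It should also state the spin, because a benchtop centrifuge may clear less than an ultracentrifuge. Sorbitol or sucrose could come out ahead on this measure.

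His existing readings still describe aggregate growth. He can fit their initial rates with v/v₀ = 1/[1 + (L/L₅₀)^h], where v₀ is the rate without additive, L is concentration and h is steepness, provided he does not call the half-effect dose L₅₀ protective. He should also reopen the first size distributions and look for micron particles that persist unchanged. Number weighting can hide them.

Lastly, he should compare the recovered protein with unfrozen material. Sedimentation velocity will reveal altered assembly, while calorimetry or circular dichroism will reveal lost structure. This matters because concentrated cyclodextrin can itself destabilize a protein. None of these tests establishes function.

His original dose may yet pass, since submillimolar additives do reduce damage to some proteins. The evidence is limited and varies between laboratories, so the supernatant measurement has to decide.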